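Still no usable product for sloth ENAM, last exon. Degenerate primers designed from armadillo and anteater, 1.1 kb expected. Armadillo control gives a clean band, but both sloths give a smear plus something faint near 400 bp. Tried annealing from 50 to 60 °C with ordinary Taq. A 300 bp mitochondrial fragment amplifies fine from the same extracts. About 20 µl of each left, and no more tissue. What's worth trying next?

I'd switch to short, overlapping amplicons, because degraded DNA is the likeliest problem. A 300 bp mitochondrial product can amplify from extracts with no intact 1.1 kb nuclear template.

1. Check the template first. Try 1 µl with primers for a 150 to 200 bp single-copy nuclear target, and run another on a TapeStation if available. If the DNA is fragmented, tile the exon in 150 to 250 bp pieces.

2. Remove primer mismatch, the next suspect. BLAST armadillo ENAM against the public Choloepus assemblies and design nondegenerate sloth primers. Sloths lack enamel, so the primer sites may have decayed. The assembly may even supply the sequence you need.

3. Reamplify and sequence the 400 bp band from a gel stab, cloning it if mixed. It's probably nonspecific, but a real deletion is plausible in a pseudogene, and checking costs no extract.

Use a hot-start polymerase, about 0.4 mg/ml BSA, 1 µl of template and 40 cycles, with blanks. To stretch the extracts, multiplex alternate tiles in two pools, then reamplify each tile separately. Confirm disabling mutations in independent PCRs, since DNA damage can create false stops.

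Reserve 10 µl of each now. If short nuclear targets fail, use it for a single-stranded library and hybridisation capture.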